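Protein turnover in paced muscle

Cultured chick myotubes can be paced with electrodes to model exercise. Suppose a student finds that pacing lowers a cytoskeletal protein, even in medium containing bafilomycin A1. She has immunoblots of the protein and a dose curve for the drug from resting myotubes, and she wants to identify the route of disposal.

A lysosomal block that is obvious at rest may barely show during electrical stimulation. A resting dose curve therefore cannot justify calling the loss independent of autophagy. Evidence for this interference is narrow, and muscle needs its own check.

Treat paced and sham-paced myotubes with bafilomycin continuously, alongside vehicle-treated shams. Collect all three at the final pulse, since a rest could restore the markers. Measure LC3-II relative to a loading control. The drug must elevate it in shams, and that elevation must survive pacing, before continued protein loss counts against autophagy.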